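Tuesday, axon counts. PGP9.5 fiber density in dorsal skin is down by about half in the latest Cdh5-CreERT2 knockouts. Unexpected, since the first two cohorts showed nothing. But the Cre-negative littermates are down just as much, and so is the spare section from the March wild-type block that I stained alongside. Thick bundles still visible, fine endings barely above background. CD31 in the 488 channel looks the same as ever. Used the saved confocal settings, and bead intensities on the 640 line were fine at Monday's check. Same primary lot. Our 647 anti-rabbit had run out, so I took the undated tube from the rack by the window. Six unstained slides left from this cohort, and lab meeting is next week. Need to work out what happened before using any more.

The undated 647 anti-rabbit is my best bet. The March wild-type section dropped too, which points to this staining run rather than genotype or this cohort's fixation. Normal beads and CD31 argue against the microscope or a general processing failure, and a weak secondary would lose fine endings while sparing thick bundles. It may have degraded by the window, or be a diluted stock. Less likely, the PGP9.5 aliquot has deteriorated or I misdiluted it, since the same lot doesn't guarantee the same handling.

I can test this without touching the six slides.

1. Today I'll set that tube aside, order our usual secondary, borrow some that is known to work, and cut more sections from the March block.
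2. I'll put the current primary on two adjacent sections overnight, then give one the suspect secondary and the other the good one, both at our usual dilution. A third gets a fresh primary aliquot and the good secondary, and each secondary gets a no-primary control.
3. Tomorrow I'll image them at the saved settings and compare fine endings and background with the earlier cohorts' images.

If the good secondary restores the endings, the tube goes in the bin. If only the fresh primary does, I'll replace that aliquot. If all three look normal, it was probably a slip in the last run. If all stay faint, I'll remake the buffers and check the far-red detection on an old, well-stained slide.

Once the wild type is back to its earlier density, I'll stain two cohort slides, one knockout and one Cre-negative, with a March section alongside, then the other four if those look right, and count blind. The new secondary gets dated, aliquoted and kept dark.

Today's counts are unusable, and raising the gain or normalizing to controls won't recover endings lost in background. If the repeat isn't ready for lab meeting, I'll report no difference in two cohorts, with the third awaiting restaining.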